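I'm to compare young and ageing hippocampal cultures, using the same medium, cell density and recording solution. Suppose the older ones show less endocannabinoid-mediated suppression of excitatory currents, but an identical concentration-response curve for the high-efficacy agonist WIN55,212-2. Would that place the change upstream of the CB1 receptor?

That inference leans on one generous test, and tests satisfied by a fraction of normal activity miss big deficits. Yeast that splice a needed RNA badly can still grow, since growth takes little product. WIN probably asks similarly little of CB1, so I might search upstream for a receptor problem.

Even an identical EC50 can accompany CB1 impairment that almost removes endocannabinoid signalling. Labs don't all agree, which means checking our cultures. At both ages I'll run the endogenous agonist 2-AG at 0.1–10 µM and the partial agonist THC at 0.01–1 µM, with stimulation at 0.1 Hz. Only if those curves also overlap will I turn to endocannabinoid supply.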